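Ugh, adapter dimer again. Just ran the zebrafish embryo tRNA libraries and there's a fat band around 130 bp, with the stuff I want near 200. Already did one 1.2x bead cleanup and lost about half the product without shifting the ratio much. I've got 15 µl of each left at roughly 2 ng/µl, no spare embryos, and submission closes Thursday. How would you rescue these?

I'd gel purify them, since 130 and 200 bp separate easily on PAGE and more beads will keep costing you product. You have about 30 ng each, including dimer, so use half and keep the rest as insurance. If they're indexed and sharing a run, pool by the amount of 200 bp product for a stronger band and one extraction.

Run an 8% native TBE gel, leaving an empty lane beside the ladder, and stain with SYBR Gold. Under blue light, cut from about 160 to 230 bp, going a little lower if you need truncated cDNAs. Crush and soak overnight in 400 µl of 300 mM NaCl in TE, filter, then precipitate with GlycoBlue and 1 ml of ethanol. Wash and resuspend in 10 µl.

Check by Qubit and Bioanalyzer or TapeStation. At 200 bp, 1 ng/µl is about 7.6 nM, so ask the core's minimum before amplifying. If you're short, do four to six cycles with P5/P7 primers and a 1.8x cleanup. Amplify after the gel, because PCR favors the dimer.

Start by Tuesday to leave time for the reserve. If PAGE isn't available, use 3% agarose with a small-volume column, or ask whether the core can run the pool on a 3% Pippin cassette.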